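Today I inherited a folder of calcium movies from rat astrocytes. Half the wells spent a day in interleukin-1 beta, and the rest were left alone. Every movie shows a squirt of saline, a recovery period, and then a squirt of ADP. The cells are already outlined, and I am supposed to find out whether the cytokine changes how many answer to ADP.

Saline looks like my noise reference, but astrocytes can feel a squirt. If the cytokine heightens that, real transients will raise my cutoff and erase ADP responders. I'll first fix C above pooled untreated saline noise and below convincing ADP rises. Each well then gets the smaller of C and its own saline mean + 3 SD. Saline rises beyond C get their own tally as mechanical responses. I'm borrowing this from one neuronal system, so I'll check that noise and signals separate and that nudging C preserves my answer.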